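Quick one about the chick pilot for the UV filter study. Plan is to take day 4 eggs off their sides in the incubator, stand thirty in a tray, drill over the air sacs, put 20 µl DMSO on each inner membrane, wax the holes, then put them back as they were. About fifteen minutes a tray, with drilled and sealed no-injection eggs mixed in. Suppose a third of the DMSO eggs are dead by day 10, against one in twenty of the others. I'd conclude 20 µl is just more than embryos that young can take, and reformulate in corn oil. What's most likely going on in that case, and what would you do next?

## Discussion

Is 20 µl too much for the whole egg? Spread through about 50 ml, it is roughly 0.04 percent. I would not expect that to kill a third of the embryos. Could drilling, cooling or wax be responsible? The drilled controls share all three and mostly survive. Contaminated solvent seems unlikely with neat DMSO.

Then does the dose really spread before it meets the embryo? Air sac dosing relies on the membrane and albumen to slow and dilute delivery. But DMSO crosses membranes readily and is denser than albumen. Whatever lies just beneath the drop could meet it nearly neat.

What lies there at day 4? The yolk can still rotate, and it floats with the embryo uppermost. While the egg is on its side, the embryo sits under the upper shell, away from the air sac. Stand it blunt end up, and the embryo and its vessels should swing up beneath the air sac. Minutes in a tray are probably enough. You would then be dropping solvent almost directly onto them. Laying the egg down afterwards would not undo that contact, and the uninjected controls cannot reveal it.

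Would corn oil solve this? It might reduce the chemical injury. But oil over the same vessels could hinder gas exchange, and it would change how the UV filter reaches the embryo.

I think the likeliest cause is local solvent injury created by standing the eggs up. I am moderately confident, and those deaths would not establish a volume limit. Before reformulating, I would compare your tray method with the same 20 µl given through the blunt end of eggs kept horizontal throughout, with drilled controls for each position. Candle the next day, since local injury should kill early. If horizontal dosing brings mortality near control levels, keep the DMSO and dose that way.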